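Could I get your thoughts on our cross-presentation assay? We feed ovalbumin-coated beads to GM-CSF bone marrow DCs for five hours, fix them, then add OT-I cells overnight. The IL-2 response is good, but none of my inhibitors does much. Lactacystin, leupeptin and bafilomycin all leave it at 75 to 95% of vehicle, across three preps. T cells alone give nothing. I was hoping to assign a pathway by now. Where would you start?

I'd first check for free peptide. Ovalbumin often contains fragments that load surface MHC I directly, and OT-I cells respond to picomolar amounts, which would bypass all three drugs. Fix some DCs before adding beads, and give other prefixed DCs just the bead supernatant, with SIINFEKL as a positive control. If either preparation stimulates, you have antigen that needs no cellular processing. Clean up the ovalbumin by size exclusion, couple it covalently, and wash the beads just before use.

If those wells are negative, saturation is next, since a large drop in presentation can barely move IL-2. Titrate the beads in threefold steps, or dilute the coating with BSA, and retest near the half-maximal response.

Then check drug exposure. Pretreat for 30 to 60 minutes and keep the drugs in until fixation, starting around 10 µM lactacystin, 100 µM leupeptin and 100 nM bafilomycin. Fix with 1% paraformaldehyde for ten minutes and quench with glycine, so processing can't resume overnight. Run a low SIINFEKL dose with each drug to catch nonspecific suppression.

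If resistance persists, combine lactacystin and leupeptin, since these mixed DC and macrophage cultures may use both routes. TAP1 and cathepsin S knockouts are the fallback, bearing in mind that TAP loss also lowers surface MHC I. Don't base the assignment on bafilomycin, because reduced acidification can preserve antigen and help cross-presentation.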